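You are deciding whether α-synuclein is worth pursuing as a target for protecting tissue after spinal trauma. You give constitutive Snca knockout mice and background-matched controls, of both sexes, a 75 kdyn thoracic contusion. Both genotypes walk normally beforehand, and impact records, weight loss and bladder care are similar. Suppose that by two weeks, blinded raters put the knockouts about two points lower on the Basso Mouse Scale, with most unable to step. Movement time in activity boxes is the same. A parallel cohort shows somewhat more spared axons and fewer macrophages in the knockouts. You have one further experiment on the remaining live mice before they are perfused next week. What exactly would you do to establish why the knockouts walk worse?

The knockouts walk worse despite having somewhat more axons and fewer macrophages, so the behaviour and the anatomy point in opposite directions. Similar impact records argue against a harder hit, and similar weight loss and bladder care argue against sicker animals. Equal movement time makes low motivation unlikely, although forelimbs alone can keep a mouse moving. Blinding and matched backgrounds deal with the obvious scoring and strain artefacts.

The histology could conceal selective loss of an important tract, but the fixed tissue will still be available for that question. Two points near the stepping threshold could also reflect a modest difference in drive. The live animals are best spent asking whether the surviving circuitry can work when that drive is supplied.

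α-Synuclein helps presynaptic terminals handle vesicles and sustain release, notably in dopamine neurons. Descending catecholamines help lumbar circuits generate stepping. A lifelong weakness in release could be invisible with intact pathways and become limiting when few fibres remain. That would fit normal baseline walking and poor recovery despite better sparing, although it is only a hypothesis.

Serotonin is another candidate, but its link to this protein is less direct. Evoked potentials would test conduction without identifying a transmitter, and restoring the gene would take too long. L-DOPA acts within minutes and tests supply through the surviving terminals. Because it could help any injured mouse, the informative result is a larger gain in knockouts.

I would run a randomised crossover in both genotypes, balanced by sex, comparing intraperitoneal L-DOPA at 25 mg/kg with vehicle, each after benserazide at 12 mg/kg, with sessions 48 hours apart. Blinded raters would score the Basso Mouse Scale and plantar steps before dosing and 30 minutes afterwards, then rescore the next day to confirm reversal. A reversible narrowing of the genotype gap would support inadequate catecholamine drive and keep the protective target alive, without separating dopamine from noradrenaline. I am fairly confident this is the best experiment, but only moderately confident of rescue.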